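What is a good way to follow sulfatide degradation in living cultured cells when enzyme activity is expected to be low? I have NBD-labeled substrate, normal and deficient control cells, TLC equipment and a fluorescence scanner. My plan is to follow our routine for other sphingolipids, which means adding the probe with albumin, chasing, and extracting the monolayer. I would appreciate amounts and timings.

Best answer: Make two changes to your routine. Use FuGENE HD as the carrier, and measure the products in the chase medium.

Like DNA, sulfatide carries a negative charge, which probably lets it join this cationic reagent in complexes that bind the cell surface. Uptake can be around three to four times what albumin achieves. After degradation, most of the fluorescent product leaves the cells, so extracting only the monolayer underestimates turnover.

These amounts serve one subconfluent 35 mm dish.

1. Dry down 5 nmol of NBD-sulfatide and redissolve it in 1.5 µL of methanol.
2. Mix in 1.5 µL of FuGENE HD and transfer the mixture to the culture medium. Leave out phenol red to lower the background.
3. Allow 6 hours at 37 °C, wash, and give the cells fresh medium for 18 hours.
4. Collect this medium and load it onto a conditioned C18 column. Rinse with 4 mM HCl, elute with equal volumes of chloroform and methanol, and evaporate the solvent.
5. Redissolve the residue and spot it next to NBD-labeled sulfatide, galactosylceramide and fatty acid. Develop the plate in chloroform/methanol/acetic acid (190:9:1).
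6. Scan near 473 nm excitation and 537 nm emission. Roughly 10 fmol per band is detectable.

Evidence for the size of the uptake gain is thin, and it may differ in your cells. Run a small albumin comparison, measuring viability and cell-associated probe per milligram of protein, and use it to choose the serum level, complexing time and reagent ratio. Don't assume another transfection reagent will do as well.

Verify by microscopy that label enters perinuclear vesicles, bearing in mind that some can reach the Golgi within about four hours. Finally, check for galactosylceramide in your lanes. Macrophages and microglia can release labeled fatty acid even without arylsulfatase A.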